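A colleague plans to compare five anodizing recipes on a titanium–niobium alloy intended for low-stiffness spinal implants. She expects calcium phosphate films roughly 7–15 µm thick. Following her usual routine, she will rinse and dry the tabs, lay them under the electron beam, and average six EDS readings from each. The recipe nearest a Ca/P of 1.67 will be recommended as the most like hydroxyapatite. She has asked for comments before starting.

The selection rule is the weak point. Anodized calcium phosphate films can show a Ca/P several tenths higher from above than in section, which can put a film without detectable hydroxyapatite ahead of one made mostly of it. This is known from grade 4 titanium treated in orange-juice electrolytes. Whether titanium–niobium behaves likewise is unsettled, so she should check before eliminating anything.

She should keep her six readings and add thin-film X-ray diffraction on the uncut tabs. She should then polish cross-sections of all five films, including both her apparent winner and those reading high. Three line scans per film, at three points per micrometer, will give atomic Ca/P for the outer 2 µm. Both views should be measured at 12 kV, after checking calibration on a flat hydroxyapatite standard, and both should be reported.

A gap would not reveal its own cause, as sectioning changes the depth sampled and may also wash away residue. Agreement within scatter would justify her routine for that recipe alone. I recommend proceeding, with sections setting the ranking and diffraction identifying the phases.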